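A strong effect in a minority looks feeble once it is blended with an unaffected majority.

In yeast two-hybrid tests, where protein binding switches on growth, a real interaction sometimes activates only a few colonies, for unknown reasons. Pooled colonies give marginal growth, whereas scoring them singly exposes the clear responders.

Likewise, genetic variants may disrupt a regulatory protein's DNA sites in just one cell type. Testing all of a tissue's open DNA together swamps that signal with irrelevant variants, so analysts test each cell type's regions separately.

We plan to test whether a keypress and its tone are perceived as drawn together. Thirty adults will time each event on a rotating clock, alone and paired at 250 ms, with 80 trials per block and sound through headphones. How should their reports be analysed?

Trials, like colonies or DNA regions, can include a distinct minority that pooling disguises. Ours consists of reports of the wrong event, each about 250 ms out. Four per hundred mimic 10 ms of binding per event. Since nothing labels these trials, we must estimate their share statistically.

Baseline-corrected means cannot distinguish this from altered perception, so proceed as follows.

1. Express all reports relative to the keypress, without trimming those near the other event.
2. Build each person's null model from their baseline means and variances.
3. Fit a false-report mixture, and causal-inference models in which apparently related events attract.
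4. Compare all of them by AIC, counting gaps below about 2.5 as ties.
5. Report error rates, and group results with and without people best fitted by false reports.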